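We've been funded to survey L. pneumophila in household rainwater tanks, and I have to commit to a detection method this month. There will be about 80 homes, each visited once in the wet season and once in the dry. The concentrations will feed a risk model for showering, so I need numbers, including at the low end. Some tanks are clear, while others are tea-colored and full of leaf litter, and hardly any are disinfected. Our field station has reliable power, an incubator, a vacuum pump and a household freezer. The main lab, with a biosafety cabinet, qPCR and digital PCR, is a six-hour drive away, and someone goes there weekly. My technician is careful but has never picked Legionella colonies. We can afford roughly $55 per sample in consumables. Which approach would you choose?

I would filter and freeze at the field station, then measure L. pneumophila by digital PCR with a validated mip assay. This suits your weekly transport, needs no colony picking, and tolerates leaf-derived inhibitors better than qPCR. It should fit within $55, but get a quote that allows for controls and repeats.

1. Collect 1 L from the outlet supplying the house, adding thiosulfate if the tank is chlorinated.
2. Filter within 24 hours through 0.2 µm polycarbonate and record the volume. Split dirty samples across several membranes, since prefiltering discards Legionella attached to particles.
3. Freeze the membranes at −20 °C, avoiding automatic defrost, and transport them frozen.
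4. Add a recovery control, extract with an inhibitor-removing kit, and elute in 50 to 100 µL.
5. Run duplicate wells with an inhibition control, repeating inhibited extracts at 1:5. Include a field blank each sampling day.

Analyzing a tenth of the extract from 1 L gives a theoretical detection limit of about 30 copies/L, or more realistically 100 to 300 after losses. Keep the raw counts and volumes so your model can use low results and nondetects properly.

The main drawback is that PCR also counts dead cells, while the usual dose-response model rests on cultured organisms. Treat the resulting risk as probably conservative, and send 20 to 30 fresh, paired samples to an experienced lab for ISO 11731 culture, collecting them just before the weekly drive.

Legiolert is the better choice if your funder requires culturable counts throughout. However, it needs a tray sealer, tea-colored water can mimic its brown positive signal, and the nonpotable protocol sacrifices low-end sensitivity. Other bacteria can also turn wells positive, inflating counts in one tank but not the next. If you use it, send every positive tray sealed to the main lab, to sample random positive wells in the cabinet and confirm them by PCR before modeling the counts.

If digital PCR proves too expensive, qPCR works on the same extracts, with poorer precision at low counts. Before committing, try five clear and five dark tanks, spiked and unspiked, to learn how much you can filter and recover.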